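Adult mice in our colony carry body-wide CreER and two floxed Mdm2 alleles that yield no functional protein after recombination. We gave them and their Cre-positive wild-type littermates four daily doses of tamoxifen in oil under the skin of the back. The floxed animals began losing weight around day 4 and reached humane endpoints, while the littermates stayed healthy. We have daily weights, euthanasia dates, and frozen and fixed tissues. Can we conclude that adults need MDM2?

Start from what can make an induced mouse ill. There is the genetic change, the treatment with its accompanying Cre activity, and any interaction between them. Treated littermates account for the second, so the difference between groups contains the first and third.

The third matters when an allele such as E3-dead MDM2 leaves p53 primed and tamoxifen in oil is delivered into the peritoneal cavity. That combination can injure the gut in mutants alone and make a tolerable genotype appear fatal. These mice were injected under the skin, so there was no abdominal bolus. The ordinary comparison applies, and there is no reason to repeat it by another route.

1. Confirm deletion by allele-specific PCR on the frozen gut and spleen, so that the illness is tied to actual loss of the gene.
2. Express each weight as a percentage change, calculated as 100 × (current weight − starting weight) / starting weight. Plot every animal from the first dose.
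3. Count reaching a humane endpoint as an event. Censor healthy animals on their last day of observation.
4. Build a survival curve for each genotype. If n mice are at risk on a given day and d reach the endpoint, the fraction getting through that day is 1 − d/n. Multiplying these fractions across days gives the Kaplan–Meier estimate.
5. Compare the curves with a log-rank test, and report the group sizes, sexes, dose and route.
6. Stain the fixed tissues for p53 and p21, and score damage without knowing the genotype. Losing MDM2 should release p53 activity, so both proteins should be raised.

If deletion is confirmed and the tissues agree, conclude that adult mice need MDM2. Weight loss by about day 4 is expected after complete loss, even with subcutaneous dosing. The conclusion concerns the whole protein, since a deletion cannot show which of its activities is indispensable.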